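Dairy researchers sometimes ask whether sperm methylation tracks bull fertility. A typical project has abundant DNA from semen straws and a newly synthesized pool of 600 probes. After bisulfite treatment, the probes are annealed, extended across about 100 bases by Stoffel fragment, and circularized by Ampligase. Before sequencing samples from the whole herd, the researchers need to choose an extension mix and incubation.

Use 5–50 nM dNTPs and a 16-hour incubation at about 50 °C as the starting point. Although enzyme kinetics argue for more, richer mixes can shift the library toward empty or incorrect circles, and nanomolar supply already exceeds demand. This does not hold in every laboratory, so verify it by sequencing trial captures at 5, 50 and 500 nM. Judge them first by the proportion of reads carrying inserts, then by targets adequately covered, because library concentration also counts empty circles. Without balancing, roughly half the probes may yield usable data.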